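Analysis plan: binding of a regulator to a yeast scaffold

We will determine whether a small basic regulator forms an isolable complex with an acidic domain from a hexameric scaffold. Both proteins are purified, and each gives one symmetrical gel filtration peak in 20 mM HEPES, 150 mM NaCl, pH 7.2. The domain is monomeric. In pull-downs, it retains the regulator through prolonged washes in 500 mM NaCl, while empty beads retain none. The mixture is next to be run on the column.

Gel filtration in 150 mM NaCl is the standard choice, although it can separate partners held by weak charge attraction, which salt screens. Those complexes may need as little as 5 mM NaCl. This pair, however, withstands long washes at 500 mM, so its binding tolerates salt and we will keep our usual buffer. We will inject the mixture and each protein separately, then examine the fractions by SDS-PAGE. Both proteins eluting together, earlier than either does alone, will count as complex formation.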